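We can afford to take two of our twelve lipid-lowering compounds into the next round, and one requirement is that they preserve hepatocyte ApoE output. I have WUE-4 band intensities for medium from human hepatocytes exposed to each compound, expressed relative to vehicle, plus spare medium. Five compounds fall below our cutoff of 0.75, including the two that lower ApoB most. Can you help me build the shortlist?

Keep those five in contention until you have reblotted desialylated medium. Sialylation weakens the WUE-4 signal even on a denaturing gel, and treatments can increase it, as inhibition of microsomal triglyceride transfer protein can. Your cutoff may therefore reject compounds that leave ApoE abundance intact.

1. For all twelve compounds and vehicle, incubate matched SDS-free aliquots with and without broad-specificity neuraminidase, starting with one hour at 37°C.
2. Blot each pair together within the linear range, with a lane of enzyme alone. Check that slow bands merge into the faster band and that longer digestion adds nothing.
3. Using summed bands, calculate the gain G = digested / mock.
4. Multiply each mock ratio to vehicle by G(compound) / G(vehicle).
5. Apply the 0.75 cutoff to these corrected ratios, then rank the survivors by ApoB lowering and your other criteria.

Measure G for every sample, because no general factor is established and the effect of your compounds is unknown. Before committing the budget, verify the finalists by mass spectrometry of ApoE peptides that carry no glycan.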